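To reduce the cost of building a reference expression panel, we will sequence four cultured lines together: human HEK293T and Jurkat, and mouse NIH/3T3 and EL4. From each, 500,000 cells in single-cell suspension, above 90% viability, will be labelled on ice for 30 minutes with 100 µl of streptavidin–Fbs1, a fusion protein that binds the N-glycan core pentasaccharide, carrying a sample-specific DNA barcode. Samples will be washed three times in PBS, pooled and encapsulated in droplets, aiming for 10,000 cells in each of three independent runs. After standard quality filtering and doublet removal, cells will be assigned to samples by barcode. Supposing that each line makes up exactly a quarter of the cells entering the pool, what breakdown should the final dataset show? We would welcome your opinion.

Let's follow a cell from the pool to the final table and ask where one line could be lost more than another. Labelling comes first. The N-glycan core is the same in human and mouse, and all four lines carry abundant surface N-glycans. Its accessibility and the cell's surface area will vary, so small Jurkat and EL4 cells may collect fewer barcodes than HEK293T or 3T3. But assignment only needs each cell's own barcode to stand clear of background. A severalfold difference in brightness should be tolerable with thresholds set per barcode, and nothing here suggests that a line would be nearly unlabelled.

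Could the label move after pooling? Binding is noncovalent, so a little might. To change the breakdown, though, the transferred barcode would have to rival the original on many cells. Three washes remove most free reagent, and streptavidin's multivalency should help retention. If we keep the pool cold and load promptly, we expect a low background with few wrong calls.

Then we have capture and filtering. The adherent lines may clump more, and the lymphoid lines contain less RNA, so doublet removal and count cutoffs won't be perfectly even. Still, these are healthy cultured cells that all fit easily into droplets and give good libraries. Even losing an extra tenth of one line only takes it from 25% to about 23%. Washing losses don't enter into it, because our quarters are defined at pooling.

So we should see close to 25% for each line, and about half human and half mouse, with deviations of a few percentage points in each run. If roughly 8,000 to 9,000 of the 10,000 cells survive filtering and assignment, that is about 2,000 to 2,250 per line per run, or 6,000 to 7,000 overall. The plan is sound, and since species and expression profiles identify all four lines independently, we can confirm the barcode calls from the same data.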